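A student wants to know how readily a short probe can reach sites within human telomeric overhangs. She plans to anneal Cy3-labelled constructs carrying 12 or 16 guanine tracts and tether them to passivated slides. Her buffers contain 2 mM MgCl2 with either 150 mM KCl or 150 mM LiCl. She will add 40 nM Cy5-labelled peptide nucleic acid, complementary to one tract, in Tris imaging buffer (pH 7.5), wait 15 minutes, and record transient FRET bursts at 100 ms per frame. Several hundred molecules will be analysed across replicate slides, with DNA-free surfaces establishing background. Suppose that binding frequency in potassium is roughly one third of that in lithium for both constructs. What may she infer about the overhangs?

Let's draw the overhang in each salt. Twelve or sixteen tracts can form up to three or four quadruplexes. Potassium stabilises these strongly, whereas lithium supports them poorly, and a probe needs an exposed tract to pair. We therefore expect fewer bursts in potassium.

What else does swapping the salt do? To explain the result without folding, it would have to change the probe's intrinsic binding frequency threefold. Both salts are monovalent and at 150 mM, so ionic strength is matched, and peptide nucleic acid has a neutral backbone, making its pairing relatively insensitive to salt. Small ion-specific effects are possible, but threefold is implausible. The magnesium is shared and may help some compact structure persist in lithium, which would tend to narrow our contrast. Tris at pH 7.5 does little to folding, and with the stated salts present during imaging, the 15-minute wait maintains each condition.

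Then we have the dyes, tether and surface. Cy3 can stack on DNA, Cy5 can make a probe sticky, and tethering can affect nearby tracts, but all are common to both salts. A probe stuck to the slide rarely sits close enough to a donor to give FRET, and the DNA-free surfaces check that background. Could the labels and 100 ms frames hide events selectively? We would have to miss about two thirds of otherwise detectable potassium events. Yet the same short duplex forms in both salts, and folding generally brings sites closer to the donor. Distant, low-FRET events are more likely to be missed in lithium, again narrowing the contrast.

She can reasonably infer that potassium-stabilised quadruplex folding makes both overhangs roughly threefold less accessible to this probe, as measured by binding frequency, while leaving some tracts exposed or transiently opening. That is accessibility relative to lithium, and does not mean that exactly two thirds of the tracts are folded.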